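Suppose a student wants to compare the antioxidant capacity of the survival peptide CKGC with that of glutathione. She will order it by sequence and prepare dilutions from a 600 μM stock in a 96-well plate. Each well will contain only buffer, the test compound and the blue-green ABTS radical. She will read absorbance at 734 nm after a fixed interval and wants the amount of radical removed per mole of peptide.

Absorbance falls as peptide reduces the colored radical. The drop relative to a peptide-free well, divided by molar absorptivity and path length, gives the concentration removed. Dividing again by peptide concentration gives her ratio.

A survival signal would also include any injury from the peptide, reportedly severe for uncapped CKGC. That is why protecting a T-cell line from Fas calls for certified acetylated, amidated peptide pretreated with dithiothreitol, and why uncapped stocks need toxicity checks. Her wells contain nothing alive, so no such term enters. She should order and measure as planned.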